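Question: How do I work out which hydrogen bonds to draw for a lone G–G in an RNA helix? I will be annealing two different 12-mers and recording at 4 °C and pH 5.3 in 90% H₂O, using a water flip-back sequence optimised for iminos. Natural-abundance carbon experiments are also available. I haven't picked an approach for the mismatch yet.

Best answer: People usually fret about saturating iminos along with the water, but your flip-back sequence covers that.

The harder part is getting one bonding diagram from a site that may have two arrangements. Peaks can then represent states instead of individual residues, while passage between states blurs the evidence of close contacts. Nor does seeing a labile proton prove it is bonded when conditions slow its exchange with solvent.

In your chilled, acidic sample, expect that both mismatch iminos may show up while syn–anti swapping weakens the H1′–H8 NOEs. You could easily draw two anti bases with two bonded iminos.

That pattern fits an exchanging Hoogsteen pair, so draw this first: anti imino to syn O6, anti amino to syn N7, and syn imino free. Test it by substituting N1-methylguanosine for one of the two guanines to lock the orientation. An aromatic HSQC should show the syn C8 around 4 ppm downfield of the helical anti signals. Keep those bonds if it does, provided the exposed imino disappears and the rest stay essentially where they were.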